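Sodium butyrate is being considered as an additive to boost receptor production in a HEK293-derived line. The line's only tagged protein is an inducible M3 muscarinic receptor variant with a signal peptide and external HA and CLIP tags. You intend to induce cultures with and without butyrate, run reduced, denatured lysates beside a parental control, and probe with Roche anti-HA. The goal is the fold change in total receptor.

Question 1. Which change to the plan matters most?

Probe with the anti-SNAP antiserum from NEB that also recognizes CLIP. In blots of this variant from HEK293-derived cells, it detects both the predominant, mature, N-glycosylated receptor near 110 kDa and a weaker, faster form. Roche anti-HA detects only the latter, so its fold change would describe a minority of the receptor.

Question 2. How would you identify the bands?

Heat lysates at 60–65 °C in reducing sample buffer, and exclude bands shared with parental cells. Include a culture given 6 µM tunicamycin for the entire induction to prevent N-glycosylation. Loss of the slower band on the antiserum blot identifies the glycosylated form.

Question 3. How would you obtain the fold change?

Dilute a lysate serially to learn whether both bands scale with loading. If so, try (mature + immature) / loading signal, using background-corrected values, and divide the butyrate result by the untreated result. If not, compare binding-competent receptor in membranes by specific [3H]QNB binding at about 15 nM.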